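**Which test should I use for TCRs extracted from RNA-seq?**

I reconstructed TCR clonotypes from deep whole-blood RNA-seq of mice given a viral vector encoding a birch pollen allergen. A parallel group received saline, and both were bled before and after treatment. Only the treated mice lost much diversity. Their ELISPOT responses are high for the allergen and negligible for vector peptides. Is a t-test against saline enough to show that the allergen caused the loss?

No test against saline can isolate the allergen. Empty vector can shrink diversity about as much as a vaccine, and peptide ELISPOT samples too few responses to exclude that. Evidence across platforms is scant, so check yours by sequencing an empty-vector group matched for preparation, dose, route and timing.

Downsample to equal TCR read counts, compute D = exp(−Σ p ln p) from clonotype frequencies, and test per-mouse log10(D_after/D_before) against that group. Only the extra loss supports your claim. Where depth permits, compare V/J usage and the total frequency of clones exceeding 1%, which may separate the groups better.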